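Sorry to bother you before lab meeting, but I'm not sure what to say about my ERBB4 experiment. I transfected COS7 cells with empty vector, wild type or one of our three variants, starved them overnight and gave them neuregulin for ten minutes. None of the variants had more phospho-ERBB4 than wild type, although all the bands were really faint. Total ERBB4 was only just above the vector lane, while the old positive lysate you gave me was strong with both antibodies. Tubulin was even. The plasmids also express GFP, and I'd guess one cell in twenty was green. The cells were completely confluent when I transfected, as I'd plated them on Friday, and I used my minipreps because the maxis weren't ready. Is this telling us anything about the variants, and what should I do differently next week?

It isn't telling you anything about the variants yet, because too few cells were transfected. With about 5% green and total ERBB4 barely above vector, there was too little receptor to compare. Your positive lysate and tubulin show that the blotting worked.

Confluence is the likeliest cause, since crowded cells transfect poorly. Next week, plate about 150,000 to 200,000 cells per well of a six-well plate the day before, aiming for 70 to 80% at transfection. The minipreps may have contributed through endotoxin or overestimated concentration, so use the maxis, starting with 2 µg DNA and about 6 µl reagent, depending on its instructions. One extra well with miniprep DNA will tell you whether that mattered.

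Check GFP at 24 hours, and only go on to starve if at least a third or so of the cells are green. If it's still low, try reagent ratios of 2:1 to 4:1 with a trusted plasmid, then a fresh thaw of cells. Include wells with and without neuregulin for every construct, as an activating variant may only stand out without ligand.

Add a known activator such as S303F too, since overnight starvation and a short pulse can make activating ERBB4 variants look like wild type. If yours still match once transfection works, try four days without serum, with and without 50 ng/ml neuregulin throughout. A negative is only informative if that control separates from wild type.

At lab meeting, you could say, "The blot worked, but transfection was only about 5%, so I can't compare the variants yet. I'm repeating it with subconfluent cells and maxiprep DNA." That's a perfectly normal update, and checking the GFP was the right thing to do.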